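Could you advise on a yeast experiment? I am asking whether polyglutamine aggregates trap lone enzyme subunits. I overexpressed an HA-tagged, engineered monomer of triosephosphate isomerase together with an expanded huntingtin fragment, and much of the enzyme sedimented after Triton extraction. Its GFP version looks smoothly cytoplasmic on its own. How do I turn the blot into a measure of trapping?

Start by fractionating the HA-tagged monomer without huntingtin, matching strain, expression, harvest time and detergent. Compare its pellet-to-supernatant ratio with those of the wild-type enzyme and a known aggregator. Use pelleting as your readout only if that baseline is near wild type. Otherwise, seek independent evidence of association.

The GFP images cannot replace this control. Human F50E/G51E SOD1, another engineered monomer, looks soluble as a fluorescent fusion, yet pellets like the disease mutant A4V when overexpressed untagged in HEK293FT cells. Your enzyme may or may not do likewise.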